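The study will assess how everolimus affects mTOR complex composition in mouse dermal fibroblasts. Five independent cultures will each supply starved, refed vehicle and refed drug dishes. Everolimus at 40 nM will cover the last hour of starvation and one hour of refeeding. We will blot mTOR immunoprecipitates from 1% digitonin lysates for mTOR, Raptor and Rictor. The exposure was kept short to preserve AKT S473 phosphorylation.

The exposure was chosen for signaling selectivity, but the endpoint is association after extraction. Two hours of everolimus can diminish Rictor recovery without altering phospho-AKT, so we predict decreases in both partners.

For each culture, we will calculate (partner/mTOR with everolimus) ÷ (partner/mTOR with vehicle), analyzing phosphorylation separately in the same lysates. Low Rictor will not disqualify a sample. We will describe it as reduced recoverable association, without inferring mTORC2 inactivation. Because the prediction rests chiefly on one cell line, reciprocal pull-downs will check it in ours.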